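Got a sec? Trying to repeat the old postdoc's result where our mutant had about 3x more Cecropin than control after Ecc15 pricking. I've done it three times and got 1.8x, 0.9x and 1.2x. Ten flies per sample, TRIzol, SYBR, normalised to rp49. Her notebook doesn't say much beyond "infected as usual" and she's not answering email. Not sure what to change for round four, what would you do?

I'd run a time course with a measured dose. My best bet is that "as usual" hides a different harvest time or bacterial density. Cecropin rises within a few hours and then falls, so a mutant that is slow to shut off can look normal at the peak and threefold higher later.

Collect unpricked flies and infected ones at 3, 6, 12 and 24 h, with three pools of ten per genotype at each point. Grow Ecc15 overnight in LB at 29 °C, pellet it and adjust to an OD600 of 200, the usual pricking dose. Use one sex, three to seven days old, keep them at 29 °C afterwards, and alternate genotypes as you prick. Plate a few flies straight away to check that the doses match. Use her Cecropin primers if you can, since there are several Cecropin genes. Run Diptericin too, plus Attacin D, which can reveal excess Imd activity that Diptericin misses in a strong infection. That varies between labs and may not hold for Ecc15, so check it with a pirk mutant, a known overreactor, if you have one.

The next suspect is the flies. Stocks get contaminated or pick up modifiers, and her control may not be yours. Genotype the mutant before you start, and check whether the unpricked flies already have high Cecropin, since a background infection can blur the difference. If they do, bleach embryos to start clean cultures.

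Before any of that, spend ten minutes on your existing Cts. If you have uninfected samples, the control should show induction of tens of times or more, and anything much weaker points to the culture or pricking. Also look for her raw qPCR files on the instrument computer, where sample names may give away the time point and control strain.

If induction is strong but the genotypes match throughout, try a tenfold lower dose in case the response is saturated, and heat-killed bacteria to remove differences in clearance. If those are flat too with verified stocks, I'd tell your PI that it doesn't replicate. Your three runs average about 1.3x, and her 3x may simply have been an overestimate.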